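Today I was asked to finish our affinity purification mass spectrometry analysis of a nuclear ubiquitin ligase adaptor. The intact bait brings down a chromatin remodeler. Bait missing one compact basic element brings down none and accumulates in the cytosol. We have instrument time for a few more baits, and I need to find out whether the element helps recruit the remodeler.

Ordinarily I would fuse on an import signal, but even at a distant terminus it might mimic the missing element and conceal a binding role. That idea is untested, yet mass spectrometry would share the ambiguity.

Instead, I will identify the element's four-residue monopartite core and change only importin-tolerant position three, once to alanine and once mildly, without extra signals. I will image these baits and purify them alongside both existing ones. Remodeler loss from a nuclear bait implicates the element beyond import. Normal recovery clears only those particular substitutions.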